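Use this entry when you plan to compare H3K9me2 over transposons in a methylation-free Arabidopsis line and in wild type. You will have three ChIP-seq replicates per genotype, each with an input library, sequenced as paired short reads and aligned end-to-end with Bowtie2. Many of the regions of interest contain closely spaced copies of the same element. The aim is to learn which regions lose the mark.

In RNA-seq, STAR and HISAT2 report false introns between nearby similar repeats, especially in this genotype, and EASTR is used to remove them before assembly. That error requires an aligner that splits reads across introns. Here Bowtie2 aligns DNA reads without splicing, so there are no junctions to screen and the standard workflow applies.

1. Trim adapters and align all libraries with identical settings, so that processing does not create a difference between genotypes.
2. Mark duplicates, because PCR copies are not independent evidence of enrichment.
3. Apply one rule for multimapping reads throughout, since repeat coverage depends on how those reads are assigned.
4. Call broad domains against the matching input, because H3K9me2 covers long stretches and input reveals uneven background coverage.
5. Check agreement among replicates, so that one poor immunoprecipitation does not drive the result.
6. Count fragments in a common set of regions and normalize, using spike-in chromatin if a global loss is expected. Then test for differences between genotypes and report the regions that lose the mark.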